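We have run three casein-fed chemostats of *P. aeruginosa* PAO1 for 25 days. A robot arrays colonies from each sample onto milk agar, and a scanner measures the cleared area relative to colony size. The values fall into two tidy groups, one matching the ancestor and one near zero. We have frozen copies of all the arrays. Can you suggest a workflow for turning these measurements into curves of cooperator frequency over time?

Your ancestor-like group needs splitting before you plot it. The scanner mostly measures LasB, but casein nutrition also depends on the secreted aminopeptidase PaAP. Cells that lose RpoS clear a normal area while exploiting other cells' PaAP, so no image threshold will find them. They can reach about 25% under serial transfer, and you will need to measure their share in chemostats.

1. Revive the arrays, adding wild-type, lasR and rpoS controls to each.
2. Pin fresh colonies lightly onto the decisive medium, which is ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as its only nitrogen. Image after 24 hours at 37°C. RpoS-deficient cells generally fail here, so treat traces of growth as failure.
3. In parallel, pin onto quarter-strength LB with 4% skim milk for 18 hours and M9 with 0.1% adenosine as its only carbon for 48 hours.
4. Provisionally label triple positives as cooperators. Milk positives failing NAG are rpoS-type cheaters regardless of adenosine. Clones passing only NAG are lasR-type cheaters, and triple negatives are doubly deficient. Pool these three for your cheater curve. Plot clones failing only adenosine as intermediates, and repin other combinations.
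5. Audit borderline spots and a sample of positives in NAG broth, starting at OD600 0.05. By 18 hours, wild type should be around 1.3 and nulls under 0.1. Weak growth can reveal partial mutants that agar missed.
6. Sequence rpoS, lasR and psdR in members of each category, including cooperators.
7. Culture those representatives on casein for 24 hours, singly and as marked 1:99 minorities with a cooperator. Match psdR backgrounds so that better peptide uptake is not mistaken for cheating. Compute m = ln(final CFU/initial CFU)/time. Confirm cheating when solitary growth is poor and m(isolate)/m(cooperator) exceeds 1 in mixture.

Support for NAG screening is narrow and its mechanism is unresolved, so let the last two steps decide whether your automated labels hold.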